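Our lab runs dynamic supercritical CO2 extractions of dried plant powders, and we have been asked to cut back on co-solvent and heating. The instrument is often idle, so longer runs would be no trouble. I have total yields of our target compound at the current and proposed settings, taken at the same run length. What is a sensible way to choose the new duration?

Establish whether time can restore the yield before choosing a duration. Extrapolating your totals presumes that both settings are heading for the same endpoint. Milder conditions sometimes stall well below it, and sometimes creep up almost all the way. No pattern holds across all published work, so test each material.

1. Gather timed fractions at both settings for at least double your normal run, and assay them with a calibrated detector.
2. Express yield cumulatively per gram of powder, against F = flow × time / powder mass.
3. Fit Y = A × (1 − exp(−kF)) twice, so that each setting gets its own limit A and rate constant k.
4. Multiply the equal-time yield ratio by the further gain seen in the mild run itself. Doubling brings about 10% more after flattening, and potentially much more before it.
5. Verify a low limit by extracting the residue at the old settings.

If the mild limit exceeds your target, read the duration from that curve and confirm it. Otherwise, adjust co-solvent and temperature together to raise the limit, and economize by stopping when yield levels off.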